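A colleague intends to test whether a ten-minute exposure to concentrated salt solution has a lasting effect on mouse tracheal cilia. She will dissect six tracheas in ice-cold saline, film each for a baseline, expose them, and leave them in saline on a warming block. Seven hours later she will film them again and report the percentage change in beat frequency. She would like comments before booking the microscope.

Replace the saline, from dissection onward, with 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. As planned, the cold dissection would cost about 40% of the beating cells, and the warm wait would stop the rest before the final video, whatever the exposure did.

Potassium keeps the cells beating, and glucose prevents slowing in sessions longer than two hours. Together they sustain frequency for twelve hours comparably to complete medium, so there is no need to buy serum. The glucose result is still preliminary and concerns frequency alone.

Hold and film at 37.5 °C without added CO₂, imaging in about 100 µL of still solution. Rinse gently after exposure, since the tissue may be providing its own calcium, magnesium and buffer. Count beating cells and check bead movement too, because a damaged surface can still show normal rates.

The baseline comparison also needs changing, as untreated tissue gains roughly a third in frequency over six to twelve hours. Halve each trachea, give one half a sham exposure, and compare the halves at hour seven.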